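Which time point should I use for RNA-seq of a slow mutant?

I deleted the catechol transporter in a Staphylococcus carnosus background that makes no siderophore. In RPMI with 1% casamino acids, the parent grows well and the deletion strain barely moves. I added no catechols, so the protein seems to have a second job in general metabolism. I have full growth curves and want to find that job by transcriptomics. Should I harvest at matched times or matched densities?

Best answer: Hold off on sequencing, because you may just be comparing iron-fed cells with iron-starved ones. You added no catechols deliberately, but casamino acids can bring their own catechol-like iron carriers. Your parent could use those and your mutant could not, which would explain the curves without any second job.

Wash both strains and inoculate four media: RPMI, RPMI with casamino acids, and each of those with about 20 µM FeCl₃. Include a complemented mutant. If the hydrolysate favors the parent, iron closes the gap, and complementation restores growth, the transporter is probably doing its ordinary work. The active compound is unidentified and nobody knows how many suppliers' products contain it, so test your own bottle.

If the gap survives added iron, you have reason to pursue another defect. In that case, harvest at matched density during exponential growth in iron-replete defined medium, using purified amino acids if needed. Otherwise, expect your proposed comparison to be dominated by iron starvation and stalled growth, whichever time you choose.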